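Dear Tomas,

On reopening a young pig's skull and finding labelled brain sites missing, you might decide that expression had failed. But months of skull growth can carry bone over the outer sites. The opening now shows different tissue, and any comparison is vulnerable when its two views take in different things.

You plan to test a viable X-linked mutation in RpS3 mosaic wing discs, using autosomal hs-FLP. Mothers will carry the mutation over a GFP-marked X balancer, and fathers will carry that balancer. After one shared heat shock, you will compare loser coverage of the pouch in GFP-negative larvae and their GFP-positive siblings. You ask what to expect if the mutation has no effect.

GFP selection is your opening in the skull, and it shows you different animals on each side. Every daughter inherits her father's marked X, so the negatives are all male, while the positives are mostly female. Expect lower coverage in the mutants, which you could mistake for enhanced competition. Widening the view helps in the pig, but more larvae would only reproduce your imbalance.

Minute cells cover substantially less of the pouch in males, for unknown reasons. Your autosomal FLP won't prevent this, and neutral clones won't reveal it. Compare mutant males with males carrying a matched normal X, heat-shocked alongside them. Then score apoptosis separately in losers within 8 µm of winners. Border death has no detectable sex difference, and lower coverage without a rise in it would point toward growth.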